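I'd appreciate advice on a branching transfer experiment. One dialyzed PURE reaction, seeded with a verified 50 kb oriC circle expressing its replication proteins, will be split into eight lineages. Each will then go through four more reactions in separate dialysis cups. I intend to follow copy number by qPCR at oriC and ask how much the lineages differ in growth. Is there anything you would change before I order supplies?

I would change the buffer and the readout. Every lineage will experience five bulk rounds, counting the shared one, and smaller DNA byproducts emerge after about two. A short qPCR target counts any molecule that carries it, so your lineage differences would not necessarily describe the complete circle.

Order dextran 200,000 and use it at 8% (w/v) inside and outside the membrane, beginning with the founding reaction. It holds the byproducts down over a series this long, and you won't need droplets.

Start each round at 50 pM and give it nine hours at 37°C with shaking at 500 rpm. Treat a sample from every cup with supercoiling and repair enzymes plus RNase A, then quantify the full-length supercoiled band on 0.5% agarose against known amounts. Use that value for the next dilution. If a lineage shows smaller bands, restart it from verified DNA for a shorter run.

Sequence all eight endpoints, as oriC variants can still spread, and compare lineages by their summed log2(supercoiled output/input).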